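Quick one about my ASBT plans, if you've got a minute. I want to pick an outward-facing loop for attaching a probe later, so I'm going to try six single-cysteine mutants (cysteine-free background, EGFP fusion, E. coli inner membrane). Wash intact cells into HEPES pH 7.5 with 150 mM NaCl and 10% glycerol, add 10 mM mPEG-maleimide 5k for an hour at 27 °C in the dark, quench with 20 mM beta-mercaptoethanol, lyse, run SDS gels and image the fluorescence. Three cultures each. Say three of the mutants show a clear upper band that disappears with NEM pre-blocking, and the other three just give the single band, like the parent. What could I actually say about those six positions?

PEG-maleimide mapping is simplest when the membrane of interest faces the medium directly. In E. coli, the outer membrane intervenes, and a 5 kDa polymer is too large to pass readily through porins. Labelling may therefore be incomplete, although three clear, NEM-blockable shifts would show that enough reagent reached the protein.

Could 10 mM reagent also cross the inner membrane? This is unlikely to matter, since a large hydrated polymer crosses bilayers very poorly, and cytoplasmic glutathione would consume traces. Broken cells could expose inward sites, but a strong shift would require substantial damage. Labelling after lysis should be negligible because the quench is in twofold excess. The unshifted parent also excludes labelling of EGFP.

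The three shifted positions can therefore be described as accessible and very probably periplasm-facing, making them good probe candidates. Choose the one with the largest shifted fraction that retains transport activity. The other three are simply unlabelled under these conditions, and could be cytoplasmic, buried, oxidised or sterically hindered. Labelling in disrupted membranes would support a cytoplasmic assignment, but is unnecessary for choosing an outward site.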